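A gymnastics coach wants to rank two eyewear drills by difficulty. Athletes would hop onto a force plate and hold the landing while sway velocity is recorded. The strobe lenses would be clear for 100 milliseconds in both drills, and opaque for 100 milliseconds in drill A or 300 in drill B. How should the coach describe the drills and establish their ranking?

**1. What changes between the drills?**

Both occlusion and flicker change. In seconds, occlusion is opaque / (clear + opaque), and frequency is 1 / (clear + opaque). Report A as 50% at 5 Hz and B as 75% at 2.5 Hz.

**2. Why not simply rank B higher?**

In young adults holding a single-leg stance on firm ground, longer opaque phases can fail to add sway. The reason is unsettled. That pattern cannot be assumed for landings, but it is a risk worth testing.

**3. What test settles the ranking?**

Where safe, have half the gymnasts start with A and half with B. Include eyes-open trials and, only if safe, eyes-closed trials. Treat the drills as categories, and compare failed landings and percent change in sway velocity from normal vision. If whichever drill comes first is worse, familiarize the athletes and retest. Rank B above A only if it is reliably harder in both orders, and otherwise keep one setting as the visual challenge.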